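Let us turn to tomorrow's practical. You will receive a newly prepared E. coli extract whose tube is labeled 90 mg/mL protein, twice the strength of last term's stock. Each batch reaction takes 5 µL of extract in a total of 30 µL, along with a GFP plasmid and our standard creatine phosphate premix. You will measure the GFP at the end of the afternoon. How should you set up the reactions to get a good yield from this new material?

The usual approach is to keep the premix and titrate magnesium, and its weakness is that it treats the best nucleoside triphosphate level as fixed. In fact, that optimum rises with the amount of extract in the reaction. When final protein is far above the customary 10 to 20 mg/mL, standard nucleotide levels can forfeit most of the yield, and doubling or tripling them can bring much of it back.

So ask what concentration your reaction actually contains. You are putting 5 µL into 30, which is a sixfold dilution. Ninety divided by six is 15 mg/mL. The number on the stock tube is large, but the reaction is an entirely ordinary one, and the premix suits it. Tripling the nucleotides here would probably lower your yield.

Go ahead, then, in the normal way. Use the premix as supplied, and run a short magnesium series, as you would for any new extract. Include a tube without DNA for background, and choose the magnesium level that gives you the most GFP.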